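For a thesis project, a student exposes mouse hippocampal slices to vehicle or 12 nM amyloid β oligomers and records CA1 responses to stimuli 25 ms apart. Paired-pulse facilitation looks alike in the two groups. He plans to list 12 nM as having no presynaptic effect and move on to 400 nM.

**1. Has he shown that 12 nM leaves release alone?**

He has not. The ratio depends on postsynaptic receptors as well as release. Extra release should lower it, but desensitization of resting AMPA receptors might offset that fall. This account has not been replicated, and laboratories differ on whether desensitization normally reduces the ratio at all, so he must examine his own system.

**2. Which experiment matters most?**

He should compare stimulus-evoked pHluorin signals or FM1-43 unloading with vehicle at each dose. These report release without relying on receptors and deserve more weight than the ratio. One dose cannot stand in for the other, because release may increase at 12 nM yet decrease at 400 nM.

**3. How can further recordings help?**

He can block desensitization with 100 µM cyclothiazide in both groups, let responses settle for at least 10 minutes, and record before and 30 minutes after treatment. A reduced ratio and larger first response, relative to vehicle, support enhanced release. Cyclothiazide has effects of its own, which he should measure using time-matched slices without it.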